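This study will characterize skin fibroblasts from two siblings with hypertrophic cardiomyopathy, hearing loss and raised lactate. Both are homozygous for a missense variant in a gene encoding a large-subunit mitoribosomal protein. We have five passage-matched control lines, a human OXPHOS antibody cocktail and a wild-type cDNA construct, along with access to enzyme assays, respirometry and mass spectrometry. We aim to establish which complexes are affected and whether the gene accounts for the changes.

Complex IV will be judged on activity and multiple subunits. The cocktail represents it only by MT-CO2, which can remain normal despite deficiency in severe mitoribosomal disease, making a combined defect appear confined to complex I.

1. We will measure respiratory chain enzyme activities in every line, regardless of the blot results.

2. We will probe three independent harvests with the cocktail and, on separate membranes, for COX4, which runs near NDUFB8 at about 17 kDa. Signals will be normalized to total protein and never to COX4.

3. From whole-cell proteomics, we will plot log2(patient/control mean) for each subunit, grouped by complex and by large and small mitoribosomal subunit. We will look for groupwide shifts, including mild complex III loss. Complex II should be preserved, whereas both ribosomal subunits may fall.

4. Complex IV will be called deficient if activity is below the laboratory's reference range. Its abundance will be called reduced if MT-CO2, COX4 or the subunit group is reproducibly below the control range. It will be called unaffected only if activity and several subunits are normal. A normal MT-CO2 band alone will leave it undetermined.

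5. Patient and control cells will receive wild-type cDNA or control vector, and patient/control ratios will be calculated within each vector. Deficits attributable to the gene should improve only with the cDNA. Because rescue may be partial, we will measure uncoupled maximal respiration and spare capacity as well as basal respiration.

6. Preserved MT-CO2 will count neither against pathogenicity nor toward a mild classification. Any claim about translation will require pulse labeling.

Evidence for MT-CO2 preservation is sparse, and COX4 may not always be the more sensitive marker, so both will be reported beside activity for each sibling. Conclusions will be restricted to fibroblasts, since heart and skeletal muscle may be more severely affected.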